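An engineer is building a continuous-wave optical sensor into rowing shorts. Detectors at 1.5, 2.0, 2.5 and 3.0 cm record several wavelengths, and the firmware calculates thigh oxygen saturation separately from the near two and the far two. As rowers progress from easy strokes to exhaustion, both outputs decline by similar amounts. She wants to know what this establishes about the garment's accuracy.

Thin skin multiplies each amplitude A by roughly the same transmission T. Since log(TA) = log T + log A, skin drops out of the slope against distance.

Fat instead occupies sampled volume. In a simplified mixture, let p be muscle's optical share and H each tissue's hemoglobin concentration. Then

HbT = p × H_muscle + (1 − p) × H_fat.

Muscle's weight in the saturation reading is w = p × H_muscle/HbT. If w stays roughly constant,

measured fall = w × muscle fall + (1 − w) × fat fall.

Fat's fall is smaller, so matching outputs imply similar weights, which could both be well below one.

Two checks follow. Most importantly, thicker fat lowers w. She should measure thickness under the sensor in every rower and fit fall = a + b × thickness per pair, with confidence intervals. Negative b supports dilution, provided sex and fitness do not explain it. Also, the far pair has larger p, and H_muscle exceeds H_fat, so positive 100 × (HbT_far − HbT_near)/HbT_near suggests layering.

Without a muscle-only reference, absolute accuracy remains unknown.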